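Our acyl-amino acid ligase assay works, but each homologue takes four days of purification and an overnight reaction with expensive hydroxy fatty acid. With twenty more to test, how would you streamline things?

I'd screen all twenty as crude lysates with cheap palmitate and, separately, a little hydroxy acid, then fully purify only the best three or four. GH3-like ligases can give much stronger signals with unhydroxylated acids even when the natural lipid is hydroxylated. Homologues may differ, so keep both.

1. Run a time course with your working enzyme, sampling at 0.5, 2, 4 and 16 hours. Compare lysate with your usual preparation, using both acids, to validate the shortcut. An hour at 30°C may be enough.
2. Grow 5 mL autoinduction cultures in 24-well blocks, including your working enzyme and empty vector.
3. Lyse with lysozyme, nuclease and freeze-thaw. Check a gel so that poor expression isn't mistaken for inactivity.
4. Use 20 µL reactions containing 10 µL lysate (about 1.5 mg/mL protein), 50 mM Tris pH 8, 5 to 10 mM ATP, 10 mM MgCl₂ and amino acid. Disperse palmitate (10 mM final) by sonicating with Triton X-100 (0.05% final). For hydroxy acid, try 100 µM, so fifty reactions consume only about 30 µg, but raise it if your working enzyme's signal is weak. Pooling amino acids saves further runs, and pyrophosphatase can help if the enzyme releases pyrophosphate.
5. Quench at one early and one late time with three volumes of methanol containing internal standard, spin, and analyse by LC-MS, diverting Triton to waste.

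Host enzymes consume ATP and fatty acid, so retest ambiguous results with about 1 µM enzyme from small, parallel nickel preparations. Assuming His tags, bind to 25 to 50 µL of nickel resin, wash with 20 mM imidazole, elute with 250 mM and spin-desalt. This takes a day. Retest poor expressers from 50 mL cultures at 18°C before discarding them.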